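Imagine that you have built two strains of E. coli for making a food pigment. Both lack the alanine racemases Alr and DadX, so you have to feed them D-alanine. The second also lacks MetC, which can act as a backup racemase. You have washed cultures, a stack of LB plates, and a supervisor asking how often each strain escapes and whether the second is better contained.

Before you reach for those plates, think about what D-alanine does. It goes into the wall that stops the cell from bursting. An escapee that scrapes together just a little may die on LB, and you will score it as contained. You could miss something like nine in ten, with beautifully consistent replicates. Worse, your second strain may look much safer simply because its escapees cannot survive there.

So first, make a protective agar too. One flask gets 75 grams per litre of brain-heart infusion and 20 of agar. Another gets 200 grams per litre of sucrose and 10 millimolar magnesium sulfate. Autoclave them separately and mix half and half.

Next, pour each medium with and without D-alanine at 200 micrograms per millilitre. If your strains also needed diaminopimelate, you would supply that at 50, and leave out each supplement alone and then both.

Now put the same washed, independent cultures of both strains on both media. Hold them at 37 degrees until colonies stop appearing, then restreak. On what? On the selective agar where you found them, or you risk losing the delicate ones again.

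For each medium, divide confirmed escapees by the viable cells you plated, which your supplemented plates tell you. If you see none, three over the number plated is your 95 percent upper bound, so plate enough to beat your target. Show your supervisor both sets of frequencies and strain ratios, with confidence intervals, and quote each strain's highest frequency. Repeat this whenever you change a gene or background.

Finally, remember the limits. Bursting is likely but unproven, since the nutrients differ too, and few strains have been examined, so measure your own gap. Rich media also repress metC through methionine. Even if the plates show no benefit, check persistence where the strain will actually live.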